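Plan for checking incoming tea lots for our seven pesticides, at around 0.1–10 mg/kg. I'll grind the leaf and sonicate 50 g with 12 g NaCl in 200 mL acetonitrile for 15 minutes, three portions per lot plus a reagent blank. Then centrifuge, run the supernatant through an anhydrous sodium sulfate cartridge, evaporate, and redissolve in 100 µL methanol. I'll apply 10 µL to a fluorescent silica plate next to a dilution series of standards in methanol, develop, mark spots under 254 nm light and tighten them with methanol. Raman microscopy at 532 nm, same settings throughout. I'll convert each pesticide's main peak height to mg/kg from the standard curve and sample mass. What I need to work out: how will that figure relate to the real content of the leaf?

Each 10 µL spot represents 5 g of leaf, so it holds 0.5–50 µg of pesticide at full recovery. What comes along with it? That much tea contains roughly 100–200 mg of caffeine, plus polyphenols, pigments and waxes. Sodium sulfate removes water and little else. Even if only a few percent of the caffeine extracts, I'm loading milligrams onto a spot suited to micrograms, and the residue may not even dissolve in 100 µL.

The lanes will overload and streak, shifting migration relative to the standards. Caffeine will darken the plate at 254 nm, and pigment fluorescence at 532 nm is likely to bury the Raman peaks. Neither the reagent blank nor the methanol standards contain tea, and all three portions will share the bias.

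I need a real clean-up, such as carbon/PSA, then standards in blank tea extract and spiked leaf to check recovery of each pesticide. As planned, the figure won't reliably track the true content. It will most likely read low or undetectable, and could pass a contaminated lot.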